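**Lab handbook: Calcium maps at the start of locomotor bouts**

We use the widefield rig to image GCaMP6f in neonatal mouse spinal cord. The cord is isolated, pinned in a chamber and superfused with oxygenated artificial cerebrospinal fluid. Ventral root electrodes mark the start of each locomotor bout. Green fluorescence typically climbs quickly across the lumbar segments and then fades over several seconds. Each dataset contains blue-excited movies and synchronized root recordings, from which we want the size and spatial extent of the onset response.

Use the standard ΔF/F analysis for these recordings. A quick climb and slow fade would need more scrutiny in a running mouse imaged through cleared skull. In that preparation, shifts in blood absorption can generate both phases with no calcium indicator, 405 nm correction may miss them, and matched GFP animals are required. Our cord is isolated and has no circulation, so blood volume and oxygenation cannot follow the bouts. It needs neither a hemodynamic correction nor a GFP cohort for that purpose.

1. Subtract a dark frame from each movie. Camera offset adds to the baseline and would otherwise make fractional changes too small.

2. Register the frames and discard bouts in which the focus shifts. Tissue drifting in the bath can change a region's brightness.

3. Mark onsets from the ventral root recording, using one threshold throughout. This keeps the timing independent of the fluorescence being measured.

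4. Draw a region for each segment on the resting image. Choosing regions from the response itself would favor large values.

5. Define F0 as the mean over two quiet seconds before each bout, and compute ΔF/F = (F − F0)/F0. A local baseline limits the influence of gradual bleaching, and division accounts for uneven illumination.

6. Align the traces to onset and measure the mean response in a fixed early window. Using the same window everywhere makes segments comparable and avoids picking noise peaks.

7. Average bouts within each cord, and then calculate means and confidence intervals across cords. Bouts from one preparation are not independent replicates.

8. Report the rise as a population calcium response, with its amplitude for each segment. Give the frame rate and indicator as well, because both limit how precisely the trace follows firing.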